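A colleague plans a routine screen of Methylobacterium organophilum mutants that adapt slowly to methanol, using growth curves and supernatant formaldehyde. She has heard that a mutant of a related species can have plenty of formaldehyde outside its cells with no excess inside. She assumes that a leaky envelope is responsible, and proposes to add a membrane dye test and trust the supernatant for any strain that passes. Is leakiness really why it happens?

The effect is real, but its cause is unsettled. After moving from formate to methanol without lanthanides, M. extorquens PA1 ΔttmR lags and reaches several times the wild-type external formaldehyde level, with a normal internal pool and no loss of viability. It also releases abundant formate. It may lose carbon through an altered envelope, or the release may reflect slow downstream metabolism. Passing a dye test would therefore not make a strain's supernatant trustworthy.

The mismatch hasn't been established in her species, so she should replace the dye with a direct comparison against wild type, early and halfway through the lag. At both points she should plate for survivors, pellet 5 mL, bead-beat the cells in a recorded buffer volume, and run Purpald assays on lysate and supernatant. Internal concentration is lysate concentration times buffer volume, divided by total cell volume.

Mutants with excess internal formaldehyde and declining counts should go forward as toxicity candidates. Any with an excess only outside should get a full time course of both pools and viability.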